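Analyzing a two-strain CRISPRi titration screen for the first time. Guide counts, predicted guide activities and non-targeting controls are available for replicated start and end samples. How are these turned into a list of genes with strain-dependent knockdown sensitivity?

Calculate a fitness value for every guide, plot fitness against predicted activity for each gene, and score the difference between the two strains' curves, both overall and at the weak end.

First remove guides with fewer than about 50 starting reads in either strain. Don't filter on endpoint counts, since depletion is the signal. For each replicate, calculate the log2 change in guide frequency with a pseudocount of one, then subtract the non-targeting median. Divide by that culture's population doublings and add one, giving relative fitness where one is normal growth and zero is none. Check that replicates agree and that known essential genes decline with increasing activity.

Next, plot guide fitness in one strain against the other. Most guides should follow the diagonal, so correct any overall tilt or bend with a robust fit, or general differences in knockdown will look like hits. For each gene, fit a simple monotonic curve per strain, or take medians in four or five activity bins, and calculate the signed area between them. With fewer than about ten guides per gene, the mean paired guide difference is more stable.

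Area can miss very sensitive genes, where all but the weakest guides bottom out in both strains. So also compare each gene's fitted fitness at zero predicted activity, or the weakest activity covered if no guides lie near zero. Don't force the curves to start at normal growth, since weak guides can still repress.

Estimate uncertainty by bootstrapping guides and replicates, keeping the guides' strain pairing, and apply Benjamini-Hochberg correction to the p-values from both scores together. A sensible first list takes genes that, on either score, have a false discovery rate below 10%, the same direction across replicates, and an effect larger than those seen between replicates of one strain. Random groups of non-targeting guides provide another null, although they understate the noise in depleted guides.

Finally, inspect the curves for each hit, looking for support from several guides and more than one target site. Mark genes whose guides are all lethal or all inactive in both strains as unresolved, because they can score zero despite a real difference. Confirm your best candidates in both strains with two individual guides, of intermediate strength for area hits and weak for weak-end hits.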